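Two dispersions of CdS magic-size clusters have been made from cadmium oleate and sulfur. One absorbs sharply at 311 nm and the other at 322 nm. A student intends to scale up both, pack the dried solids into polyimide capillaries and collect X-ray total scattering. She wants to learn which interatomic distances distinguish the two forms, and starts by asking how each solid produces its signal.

A pair distribution function counts atom pairs throughout the capillary. For particles of similar composition, it is approximately a weighted sum:

G(r) ≈ (1 − f)[x G₃₁₁(r) + (1 − x) G₃₂₂(r)] + f Gdots(r).

Here f is the scattering share of ordinary quantum dots, and x is the fraction of clusters in the 311 nm form. Sharp cluster correlations end by 10–20 Å, whereas those of dots continue, so dots exaggerate size and order. We need f near zero and x near zero or one.

Simply isolating the oleate clusters guarantees neither condition. Purification can create dots, and temperature changes x even in a solid. The procedure follows from these two facts.

1. To keep f low, prepare the cadmium precursor with phenylacetic acid, which gives clusters that better withstand purification.
2. End heating before dots nucleate. Adapt the oleate conditions of 4:1 cadmium to sulfur, 30 mmol/kg sulfur in octadecene, and 180 °C for 20 minutes under nitrogen.
3. Set x by incubating until absorption levels off. With oleate, roughly 20 hours at 4 °C yields the 311 nm form, while 60 °C yields the other.
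4. Test washing on an aliquot. Three volumes of isopropanol per volume of toluene precipitates oleate clusters, but alcohols can raise x, so try an aprotic antisolvent too. Wash only enough to remove free ligand. Spectra before washing, after each wash and after drying should show a stationary peak about 10 nm wide, with nothing new at longer wavelengths.
5. Vacuum-dry quickly and measure promptly, controlling temperature throughout. In powder, x can rise at 15 °C and fall at 50 °C, so time this drift.
6. Repeat the absorption spectrum afterward, and inspect G(r) for sharp correlations beyond 20 Å. Compare the isomers at 5–17 Å, where the 8 Å feature splits for the 322 nm form.

Phenylacetate's advantage is qualitative and findings differ among laboratories, so use steps 4 and 6 to verify it.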